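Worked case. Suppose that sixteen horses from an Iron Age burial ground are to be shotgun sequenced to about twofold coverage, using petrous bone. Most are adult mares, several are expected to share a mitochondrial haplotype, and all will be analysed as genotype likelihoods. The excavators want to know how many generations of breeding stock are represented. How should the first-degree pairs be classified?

Two relationships must be told apart that have the same average relatedness and fit the same outside evidence. Whenever such a choice is left to one fitted value, a mistaken estimate can sit comfortably among correct ones. The information that would expose it, namely where the sharing lies, has been summed away.

Here the tempting value is k0, the proportion of the genome with no allele identical by descent. In ancient humans, lcMLkin can inflate it until parent and child cluster with siblings, despite more than 500,000 SNPs each. The cause is unknown, so in horses this is a suspicion to test. If it applies, a dam and daughter would become full sisters, and the generations could be undercounted.

Good coverage and clear clusters should therefore not decide the matter. Before drawing the tree, plot each pair's pseudo-haploid mismatch rate along the chromosomes, taking a baseline, b, from unrelated horses at the site. Widen the windows from 1 Mb until the standard error is well below 0.25b. Dam and offspring should remain near 0.75b, while full siblings should show long stretches at b, 0.75b and 0.5b. Inspect runs of homozygosity, since close breeding alters these expectations. Then call shared segments with a reference panel and method validated for horses, looking for nearly complete sharing versus about three quarters. Accept the type that both checks support, and otherwise leave it unresolved.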